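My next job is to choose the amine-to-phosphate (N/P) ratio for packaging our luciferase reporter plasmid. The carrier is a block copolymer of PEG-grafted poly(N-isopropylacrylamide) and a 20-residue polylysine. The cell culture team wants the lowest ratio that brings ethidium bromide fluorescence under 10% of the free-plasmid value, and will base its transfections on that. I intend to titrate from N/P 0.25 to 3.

I should pair every ratio with a DNA-free well containing dye and the same polymer concentration, and read these alongside dye alone and free plasmid plus dye. Then I can calculate 100 × (polyplex − paired blank) / (free plasmid − dye alone). I expect values under 10% above about N/P 1.3.

Whether this beats a single blank for accuracy is still open. If only unbound polymer affects the dye, it will make DNA look too accessible at low ratios. I'll also check that the free plasmid band disappears from a gel over roughly the same range, which would support binding without validating my subtraction.

Why might a single blank pick the wrong ratio? The polymer preparation can itself cut ethidium fluorescence by about a quarter, probably through quenching. If that carries over to polyplex wells, subtracting dye alone pushes the curve down, and it crosses 10% too early.

I'll choose the ratio from the paired-blank curve unless the polymer's shift is negligible against both the net free-plasmid signal and the small signal at my cutoff.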